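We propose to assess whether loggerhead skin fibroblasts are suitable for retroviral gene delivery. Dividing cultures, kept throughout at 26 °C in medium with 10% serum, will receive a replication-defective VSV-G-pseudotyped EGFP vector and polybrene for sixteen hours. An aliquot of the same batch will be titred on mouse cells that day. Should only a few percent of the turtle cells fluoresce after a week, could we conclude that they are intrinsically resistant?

A dead vector stock is the usual objection to such a negative, but the same-day titration would expose that.

My reservation is that a general verdict would rest on one condition, selected to suit only one of two partners. When a tool from one organism is tested in another's preferred environment, failure may belong to the environment. Here the tool is of mammalian origin and the incubator is set for a turtle. These fibroblasts transduce poorly at 26 °C, probably because vector enzymes such as integrase need more warmth, although that explanation is untested. The design would understate their permissiveness, and you might abandon a workable method.

The conclusion would therefore not follow. Infection needs its own temperature, and these cells withstand 12–20 hours at 37 °C, after which something like a third can be positive. Please infect replicate wells at 26, 30 and 37 °C, holding batch, dose and the sixteen-hour exposure constant. Include vector-free wells with and without polybrene at each temperature. Return everything to 26 °C in fresh medium, and judge suitability at days five to seven from the condition with the most viable, dividing, fluorescent cells.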